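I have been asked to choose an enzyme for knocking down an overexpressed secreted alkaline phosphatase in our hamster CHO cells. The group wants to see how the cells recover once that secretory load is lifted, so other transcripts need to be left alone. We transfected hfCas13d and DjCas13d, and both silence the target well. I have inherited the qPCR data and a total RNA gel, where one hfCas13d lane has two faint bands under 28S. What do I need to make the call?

My first impulse is to strike off hfCas13d, but those bands only tell me about ribosomal RNA. Cutting it may be a preference of the CasRx family, to which hfCas13d belongs. DjCas13d can spare rRNA while disturbing hundreds of genes. The gel could point me the wrong way, so I won't let it disqualify anything. Integrity scores and loss of the Cas13 protein are unreliable too.

I need to see what happens to a message that neither enzyme is aimed at.

I'll put both enzymes in one backbone carrying a separate mCherry cassette. Each gets the same phosphatase spacer and a non-targeting spacer, on its own direct repeat, with four wells per condition. At 48 hours I'll measure knockdown, image at fixed exposure and subtract background. Then I'll calculate, for each enzyme:

Retention = mCherry with the targeting guide / mCherry with its own non-targeting guide.

Provided knockdown is comparable, I'll take the enzyme nearest one. The enzyme-by-guide interaction in a two-way ANOVA will tell me whether the gap exceeds well-to-well noise.

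Could the loser simply be making more protein? Equal DNA can give severalfold different amounts, so I'll blot a shared tag in the non-targeting wells. If the dirtier enzyme is the scarcer one, that excuse is gone. Otherwise I'll reduce its plasmid, make up the mass with filler DNA and repeat.

If they tie, or the project hangs on the choice, I'll order triplicate RNA-seq against each enzyme's own control. I'll count genes moving at least 1.4-fold either way at adjusted p below 0.1, remembering that some will be downstream responses.

I expect hfCas13d to win, perhaps with some mCherry loss. However, the evidence is narrow, comes from human and mouse cells, and links the reporter to sequencing only for overexpressed targets. Sequencing would show whether it carries over to hamster cells.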